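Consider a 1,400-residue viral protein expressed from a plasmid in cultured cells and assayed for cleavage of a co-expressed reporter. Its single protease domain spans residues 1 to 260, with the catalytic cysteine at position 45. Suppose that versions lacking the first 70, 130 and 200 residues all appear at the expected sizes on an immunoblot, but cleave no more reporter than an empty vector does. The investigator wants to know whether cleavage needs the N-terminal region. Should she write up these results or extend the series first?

A series of inactive truncations often leaves such a question open. Each cut creates a new protein, and nested cuts can share a defect unrelated to any need for the missing residues. In one large herpesvirus protein assayed in cultured cells, a long terminal deletion retains partial function although shorter ones abolish it. The usual precaution is therefore to delete the whole region and test the remainder before calling the region essential.

Here, however, the position of the cysteine settles the matter. Even the shortest deletion removes the catalytic residue of the only protease domain, and cleavage is the activity being measured. Deleting more cannot restore an active site, so a longer construct would add nothing.

The ordinary analysis applies. Subtract the empty-vector background, express each construct's cleavage as a percentage of wild type, and show the immunoblot alongside. The series does not map other important residues within the domain, because every construct already lacks the cysteine. The investigator should write up now, concluding that cleavage requires the N-terminal region containing the active site.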